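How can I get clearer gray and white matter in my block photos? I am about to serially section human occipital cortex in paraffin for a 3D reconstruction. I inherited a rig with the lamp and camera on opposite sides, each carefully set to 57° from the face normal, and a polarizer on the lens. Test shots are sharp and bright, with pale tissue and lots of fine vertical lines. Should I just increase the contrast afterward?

Those matching 57° angles are the giveaway. You are exactly at Brewster's geometry, which isolates the surface but emphasizes knife lines over anatomy. Stretching contrast would amplify the lines too.

Leave the camera alone and keep the polarizer passing the s-polarized glare. Lift the lamp a few degrees, tilting it toward the block. The right amount takes experimenting, so shoot one face at several heights. Pick the clearest cortex before tissue starts appearing beneath the wax, and tolerate leftover lines. Then recheck which tissue is brighter, as gray and white can trade places.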